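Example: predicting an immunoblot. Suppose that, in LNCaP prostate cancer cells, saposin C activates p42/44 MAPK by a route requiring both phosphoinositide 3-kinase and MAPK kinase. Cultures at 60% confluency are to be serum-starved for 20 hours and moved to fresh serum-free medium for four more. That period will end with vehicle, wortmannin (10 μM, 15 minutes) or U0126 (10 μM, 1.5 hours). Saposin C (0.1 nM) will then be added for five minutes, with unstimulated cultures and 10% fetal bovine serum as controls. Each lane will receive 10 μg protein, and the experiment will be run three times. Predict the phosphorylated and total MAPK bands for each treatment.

A phospho-specific antibody detects p42/44 MAPK after MAPK kinase (MEK) has activated it, whereas the total antibody detects the protein in either state. Phosphorylation can change within minutes, but protein abundance changes much more slowly. Serum starvation lowers the background, wortmannin blocks phosphoinositide 3-kinase, and U0126 blocks MEK.

Could the inhibitors weaken the signal simply by killing starved cells? LNCaP cells do depend on phosphoinositide 3-kinase for survival without serum, but appreciable death takes hours, and wortmannin is present for only about 20 minutes, including stimulation. Roughly 1.5 hours with 10 μM U0126 is likewise a routine exposure, too brief to cause meaningful cell loss. Equal protein is also loaded in every lane, so cytotoxicity is not a credible explanation for the decreases.

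The unstimulated lane will show a faint phosphorylated doublet at 42 and 44 kDa. Saposin C after vehicle will clearly strengthen it, and 10% serum should give a strong positive-control signal. After wortmannin, saposin C will fail to produce its increase, leaving the bands near the unstimulated level. After U0126, the phosphorylated bands will be very faint or absent, probably below the unstimulated level, because basal phosphorylation also requires MEK.

Total p42 and p44 will be about equal across all lanes. In all three experiments, the ratio of phosphorylated to total MAPK should therefore rise with saposin C, and either inhibitor should prevent that rise.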